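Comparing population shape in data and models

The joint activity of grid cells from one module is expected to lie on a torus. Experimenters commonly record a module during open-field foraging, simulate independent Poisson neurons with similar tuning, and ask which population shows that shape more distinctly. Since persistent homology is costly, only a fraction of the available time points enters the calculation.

Even a random fraction takes sides. It largely obscures the recorded torus while sharpening the Poisson one, and keeping the most active vectors reverses the advantage. The main analysis should therefore apply both rules to both datasets, with equal sample sizes and identical processing. Treat a control simulation likewise, after multiplying its rates by a common rectified sum of cosines with unit mean, at frequencies taken from the spikes. It should mirror the recording. Report every combination, including any reversal. This pattern has not been established for sleep, mazes or other cell types.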